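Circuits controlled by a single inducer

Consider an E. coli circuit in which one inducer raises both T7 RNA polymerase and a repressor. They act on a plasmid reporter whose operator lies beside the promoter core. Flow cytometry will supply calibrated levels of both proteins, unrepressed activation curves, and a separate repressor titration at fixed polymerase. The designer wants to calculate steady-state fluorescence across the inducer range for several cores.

First, give the model a leak that scales with drive, and place it outside the binding fraction:

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx.

Drive x is polymerase level divided by the core's activation constant, and R is repressor level. Background β, amplitude α and exponent m come from the unrepressed curves.

The last term matters because T7 transcription continues at saturating repressor, at a level that depends on the operator and grows with drive. When both proteins are induced together, output can fall and then climb again. Ordinary competitive binding misses this rise and overestimates repression.

Fit K_R, n and δ to the fixed-polymerase titration, separately for each repressor and operator arrangement. Include a no-polymerase control, and verify that repressor expression keeps increasing along the plateau, since a saturated inducer can imitate a floor. Then insert the calibrated protein levels at each inducer dose.

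Finally, compare predicted and measured floors for a very different core on a log scale. If they agree, use the same δ across cores. If they disagree, measure each condition.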